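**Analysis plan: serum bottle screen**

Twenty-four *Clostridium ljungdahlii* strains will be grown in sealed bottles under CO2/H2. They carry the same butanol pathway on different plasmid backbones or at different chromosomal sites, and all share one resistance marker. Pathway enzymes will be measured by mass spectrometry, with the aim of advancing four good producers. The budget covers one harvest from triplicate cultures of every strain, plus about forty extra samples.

The harvest time will be settled before the main screen. In pH-controlled gas fermenters, plasmid-borne Hex#15 and a copy at one chromosomal site can give similar early enzyme totals that differ nearly threefold by stationary phase. A routine exponential harvest can therefore miss the better producer. Bottles, other sites and comparisons between plasmids may behave differently, so we will spend the extra samples on a check.

Six strains, covering both plasmids and integrations, will be followed in a pilot to locate their plateaus. They will then be grown in triplicate with matched antibiotic, headspace gas, buffer and starting pH. Each will be sampled in early exponential phase and on entering stationary phase. Enzymes will be quantified against peptide standards and summed by pathway and operon.

We will compare the enzyme ranking at each time with the ranking by final titer. Early stationary phase is our first candidate, but the full screen will use whichever agrees better.

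Butanol will be measured in every bottle once production levels off. Enzyme data will support interpretation, and the four strains with the highest final titers will advance.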